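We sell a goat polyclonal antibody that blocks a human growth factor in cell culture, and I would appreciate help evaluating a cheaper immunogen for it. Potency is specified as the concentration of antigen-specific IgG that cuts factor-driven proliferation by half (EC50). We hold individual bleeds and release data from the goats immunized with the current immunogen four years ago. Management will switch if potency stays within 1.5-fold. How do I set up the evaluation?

Budget for new goats on both immunogens. Your retained bleeds reflect the animals that made them as well as the immunogen, and retesting cannot separate the two. Rabbit cohorts on an unchanged vaccine can differ two- to threefold in potency per microgram of specific IgG, which exceeds your margin in either direction. That figure is thinly supported and may not apply to goats, so the last step checks it in your system.

1. Estimate s, the between-goat standard deviation of log EC50, from your records. Choose n per group so that t × s × √(2/n), with t being Student's critical value, falls well below log 1.5.

2. Allocate one batch of goats at random to the cheaper immunogen, the current one on its original regimen, or a negative control. Immunize at one site over the same months, and bleed equally long after the last dose.

3. Run every sample in the same ELISA campaign against tag-free growth factor, calibrating units to mass by regression against affinity-purified specific IgG.

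4. Titrate each goat's purified IgG on the cells, distributing groups evenly among plates. Keep the retained bleeds individual and analyze them as their own group.

5. Obtain specific IgG per well as total IgG times that goat's specific fraction. Read each EC50 from a four-parameter logistic fit against log concentration, giving a lower bound where inhibition never nears half.

6. From the new goats only, calculate the ratio of geometric mean EC50s. Switch if its whole confidence interval lies between 0.67 and 1.5. A nonsignificant difference is not enough.

7. Check the retained bleeds against their release data, where a mismatch suggests assay drift or freezer damage. If they match, compare them with the new goats on the current immunogen. A gap there suggests a cohort or immunogen-lot effect.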